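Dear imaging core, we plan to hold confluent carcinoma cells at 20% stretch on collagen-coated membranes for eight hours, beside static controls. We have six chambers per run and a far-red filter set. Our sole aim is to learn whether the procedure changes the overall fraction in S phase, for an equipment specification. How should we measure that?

Stretch acts on junctions and matrix contacts together, and a combined readout can hide opposing contributions. Focal adhesion kinase, activated even where adhesions are barely visible, can probably cancel junctional growth inhibition in this way. Reports vary, so anyone assigning an effect to junctions should check with that kinase inhibited.

Your specification, however, asks only for the overall change. If two signals cancel, then "no change" is the correct entry, and the ordinary comparison gives it.

Add 10 µM EdU for the final two hours, keeping the membranes stretched. Fix, develop with a far-red azide, and counterstain nuclei. Report the stretched-to-static ratio of positive fractions, with a confidence interval, from at least four independent runs.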